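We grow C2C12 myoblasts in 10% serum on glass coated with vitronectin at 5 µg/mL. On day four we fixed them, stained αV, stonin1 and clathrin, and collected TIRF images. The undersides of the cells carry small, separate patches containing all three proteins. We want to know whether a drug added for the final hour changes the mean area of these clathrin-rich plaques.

Start from what produces the image. Vitronectin binds αVβ5, giving focal adhesions at about one day, small reticular adhesions around four days, and large networks by about ten. Someone needing large networks within three days should therefore use fibrillar collagen I. Because those networks mostly lack clathrin, they must be outlined by integrin and stonin1.

Now write the area of an adhesion as A = C + U, where C is its clathrin-positive area and U is the remainder. A clathrin mask returns C. It underestimates A badly when U is large, as it is in a network.

Here the objects are small clathrin-rich plaques, and the quantity sought is C itself. Leaving out U causes no error, and the coating has already supplied the right structures. Keep the vitronectin and segment clathrin as usual.

Subtract background, apply one threshold rule to both groups, and retain patches that overlap αV and stonin1. For each cell, calculate mean plaque area = summed plaque area / number of plaques. Compare drug and vehicle across independent cultures.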